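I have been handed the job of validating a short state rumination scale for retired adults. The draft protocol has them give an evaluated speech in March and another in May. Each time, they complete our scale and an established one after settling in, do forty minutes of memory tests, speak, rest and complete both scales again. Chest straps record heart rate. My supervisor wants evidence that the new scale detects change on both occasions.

Ordinarily I would confirm stress from heart rate and blame the scale if it stayed flat, but a second speech can arouse people without demonstrably making them ruminate. Reliable increases over an early baseline may shrink to about chance. I could end up rejecting a perfectly good questionnaire.

My first change is to give both scales immediately before each speech as well. Scores might slide during the memory tests and then rebound, so even ending below the starting value would not prove relief. I will keep the early rating and match its preceding rest to the final one.

For each occasion, baseline and trait rumination group, I need (post − pre) / (SD × √(2 × (1 − r))). SD is the baseline standard deviation, r is reliability, and each scale keeps its denominator across occasions. Above 1.96 means increased, below −1.96 means decreased, and the remainder are unchanged.

The evidence comes mostly from young women, so I should pilot both speeches in retirees. If the established scale rises from neither baseline on repetition, I will judge sensitivity from first speeches.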